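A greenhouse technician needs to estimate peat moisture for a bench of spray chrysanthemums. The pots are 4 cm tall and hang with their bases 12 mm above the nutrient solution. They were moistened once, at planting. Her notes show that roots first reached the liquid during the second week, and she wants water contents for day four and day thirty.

Estimate moisture separately for pots with and without root bundles, inspecting them in place. Before roots cross, evaporation goes unreplaced, so peat dries. Afterwards, as few as three clinging roots enclose a channel that lifts water roughly h = 15/r, in millimetres. A 0.5 mm radius gives 30 mm, exceeding the gap. At 0.1 kPa per centimetre, suction at the pot's top approaches only 0.5 kPa. Bundled pots can therefore exceed 70% water by volume if supply matches losses. That figure is lightly tested, so confirm it by oven drying.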